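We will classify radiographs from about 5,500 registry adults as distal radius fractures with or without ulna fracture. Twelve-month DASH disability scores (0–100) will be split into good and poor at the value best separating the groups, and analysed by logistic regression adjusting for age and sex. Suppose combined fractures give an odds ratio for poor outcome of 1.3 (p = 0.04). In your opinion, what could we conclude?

Let's start with how the threshold gets chosen. We try DASH cutoffs, keep the one that best separates the fracture groups, and then test that separation as though we had fixed it beforehand. Even with identical underlying distributions, searching a broad range can produce p below 0.05 roughly a third of the time. Having 5,500 patients does not remove that inflation. Our 0.04 needs only a slight correction to lose significance, and the likely correction is severalfold. The same search also tends to exaggerate the odds ratio.

We should also ask what accompanies an ulna fracture. Higher injury energy, poorer bone and previous disability are only partly captured by age and sex, and could plausibly account for an odds ratio as modest as 1.3. That matters if we want to blame the ulna fracture itself.

So we could not conclude that combined fractures have worse outcomes, nor that the groups are equivalent. We should analyse DASH as a continuous or ordinal score and compare the adjusted difference and its interval with a clinically important difference, roughly ten points. If we need a binary outcome, we should use an externally justified cutoff, or repeat the entire search within a permutation test, which would very probably make this result nonsignificant.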